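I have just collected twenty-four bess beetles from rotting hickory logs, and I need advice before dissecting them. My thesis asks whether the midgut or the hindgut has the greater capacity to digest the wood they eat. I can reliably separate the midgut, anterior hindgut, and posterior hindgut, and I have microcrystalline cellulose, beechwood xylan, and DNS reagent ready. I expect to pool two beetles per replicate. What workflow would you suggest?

Most people would homogenize each segment whole and normalize to protein. That can pick the wrong winner, because as much as four-fifths of midgut activity may stay with the tissue, screened from the wood by the peritrophic membrane. Hindgut activity lies mainly in the contents. No normalization removes this imbalance, so base your comparison on contents alone.

Weigh each pair. Cut every segment open in about 100 µL of cold buffer at its luminal pH, opening the membrane too. Gently wash all the wood and fluid into one tube and put the wall in another, then sonicate and centrifuge. Assay both the supernatant and a mild detergent extract of the washed pellet, with blanks.

Activity per gram is sugar released per minute × (extract volume / assayed volume) / the pair's mass. Combine both extracts' values, total the hindgut compartments, and compare within pairs, showing each compartment and wall as well.

Reserve some beetles for intact segments, which should roughly equal contents plus wall. Few species have been examined this way, so let your own wall measurements show how much it matters.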